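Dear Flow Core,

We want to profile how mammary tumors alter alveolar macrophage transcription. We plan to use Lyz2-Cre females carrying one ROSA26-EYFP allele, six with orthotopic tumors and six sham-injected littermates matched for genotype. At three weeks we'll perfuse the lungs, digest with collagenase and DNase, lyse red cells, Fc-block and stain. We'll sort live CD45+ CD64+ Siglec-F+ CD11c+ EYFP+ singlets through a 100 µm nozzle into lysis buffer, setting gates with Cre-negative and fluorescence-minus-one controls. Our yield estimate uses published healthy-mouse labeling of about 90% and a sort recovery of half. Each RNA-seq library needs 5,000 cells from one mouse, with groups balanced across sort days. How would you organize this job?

Starting with yield, 5,000 collected cells at 90% labeling and half recovery requires roughly 11,000 alveolar macrophages in the digest. A mouse lung should supply a few hundred thousand, as a rough estimate, so even much poorer labeling would leave enough. Purity also looks sound. Eosinophils carry Siglec-F and neutrophils report Lyz2-Cre, but requiring CD64 and CD11c should exclude both. Digestion can induce stress genes, although matched handling and balanced sort days make that an unlikely source of a large group difference.

What could still mislead me if every sort were pure and every library good? I keep returning to the cells discarded at the EYFP gate. The reporter records whether a cell or its ancestors recombined the locus, and the 90% figure comes from healthy animals. Mammary tumors can alter myeloid production and recruitment to the lung. Recently arrived cells may have had less opportunity to recombine, and altered macrophage autofluorescence could also change which cells clear the threshold. The gate might therefore sample different portions of the population in the two groups.

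The Cre-negative and fluorescence-minus-one controls locate the boundaries, but cannot show that the excluded macrophages resemble those collected. The generous yield would hide the loss too, since every tube would still reach 5,000. Against that, alveolar macrophages express Lyz2 strongly and mostly renew locally, so labeling may well stay high. Still, the surface markers already identify the cells you want, and EYFP adds little in return for that risk.

I would organize the job as you propose, with one change: sort live CD45+ CD64+ Siglec-F+ CD11c+ singlets regardless of EYFP, keeping that channel as a recorded measurement for each mouse. I am confident about the yield. I think substantial reporter bias is possible rather than probable, but it costs nothing to avoid now and could not be corrected after sequencing.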